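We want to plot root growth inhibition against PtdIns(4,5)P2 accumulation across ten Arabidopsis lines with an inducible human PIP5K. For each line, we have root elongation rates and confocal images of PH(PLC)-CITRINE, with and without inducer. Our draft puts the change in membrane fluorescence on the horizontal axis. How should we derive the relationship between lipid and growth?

Build that axis from lipid extracts of every line. Membrane fluorescence requires both lipid production and sensor binding, and in roots binding can fail despite massive production. Strong lines can therefore plot at zero.

Radiolabeling bypasses binding. With ³²P, let F = PtdInsP2 signal / total phospholipid signal, which cancels overall uptake and recovery. Plot growth against F(induced)/F(mock), including the parent.

The kinase consumes PtdIns4P, so PtdInsP2/PtdInsP should rise, and loss of PH(FAPP1) from the plasma membrane offers support. That same consumption means the curve cannot implicate PtdIns(4,5)P2 alone.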